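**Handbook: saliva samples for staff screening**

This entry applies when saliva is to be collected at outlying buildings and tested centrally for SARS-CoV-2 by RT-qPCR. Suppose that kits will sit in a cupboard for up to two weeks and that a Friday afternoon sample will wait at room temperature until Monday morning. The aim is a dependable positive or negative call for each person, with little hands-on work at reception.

Use tubes that already contain proteinase K. In water containing this enzyme, SARS-CoV-2 RNA in spiked nasal fluid is stable for three days at room temperature. Preservation in saliva and in aged solution is not established, which is the reason for step 5.

1. **Dispense 1 mL of 0.4 mg/mL proteinase K in water into each tube.** Adding enzyme at reception would mean uncapping unheated specimens. Dilute proteinase K retains activity in water for at least 19 days without refrigeration. A Tris/EDTA/Tween/DTT buffer is a poorer choice for a cupboard, because the enzyme loses some activity in it within three weeks at room temperature.

2. **Add the sample, cap the tube and record the time.** Keep it at room temperature and process it within three days, the period that the nasal fluid evidence supports.

3. **Heat the capped tube under appropriate containment at 37°C for 30 minutes, then 75°C for 30 minutes.** The first stage allows digestion. The full treatment abolishes detectable infectivity of cultured SARS-CoV-2, with or without enzyme. Handle saliva as infectious until its inactivation has been confirmed here.

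4. **Extract 140 μL and elute in 40 μL for RT-qPCR.** Purified, concentrated RNA gives more sensitive detection than crude sample, which matters for people shedding little virus.

5. **Before the first weekend collection, run one storage comparison.** Put a positive saliva sample into solution that has spent two weeks in the cupboard, and divide it. Take one aliquot through steps 3 and 4 immediately and the other after three days. Using a single specimen keeps differences between donors out of the result.

6. **Set the schedule from that comparison.** A higher Cq after storage means Friday's samples must be processed on Friday. If saliva behaves like nasal fluid, the values will match, and Friday's tubes go into the first run on Monday.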